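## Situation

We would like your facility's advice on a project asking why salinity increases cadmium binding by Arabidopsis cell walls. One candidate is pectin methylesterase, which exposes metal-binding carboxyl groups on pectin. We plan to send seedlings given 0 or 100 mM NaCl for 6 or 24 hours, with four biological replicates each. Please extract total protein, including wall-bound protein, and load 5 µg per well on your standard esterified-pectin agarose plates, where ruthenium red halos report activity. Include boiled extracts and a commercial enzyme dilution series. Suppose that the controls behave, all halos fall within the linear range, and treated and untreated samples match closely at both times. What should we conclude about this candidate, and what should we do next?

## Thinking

Matching halos would show that equal amounts of extracted protein have similar activity under our plate conditions. How far that extends to the seedling depends on what the procedure changes.

Saturation cannot explain the match, since the halos are in the linear range, and clean boiled controls argue against nonenzymatic staining. A brief induction could fall between your time points, although agreement at both 6 and 24 hours makes a sustained one unlikely. Enzyme left in the pellet is a small concern because we would deliberately recover the wall-bound fraction.

That recovery step deserves a closer look, though. Wall proteins are normally released with about 1 M NaCl, which works by weakening their electrostatic hold on pectin. Your treatment is the same chemical. Experiments suggest, on limited data so far, that moderate salt stimulates plant pectin methylesterases, partly by freeing them from the carboxylates they have just made. So 100 mM NaCl could speed up existing enzyme in the wall without changing its amount at all. Extraction would erase that difference, because both groups would meet the same high salt and then the same plate buffer. The commercial standard and boiled extracts would still behave perfectly.

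You should therefore conclude only that extractable activity per unit protein is unchanged. I am confident that the assay would miss direct, reversible salt activation, though whether that occurs in your seedlings remains open.

Next, have us desalt the untreated extracts and assay them at wall-like pH with 0 to 150 mM NaCl. We would measure methanol release, since salt could also alter halo diffusion and the binding of cationic ruthenium red. Send parallel seedlings too, so that we can measure the degree of methylesterification in their isolated walls, a covalent record that survives washing once the enzyme is inactivated.

If salt stimulates the extract and treated walls carry fewer methyl esters, the candidate is well supported, whereas unchanged esterification would point toward other wall changes. Until those results are in, keep pectin methylesterase as a live candidate.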